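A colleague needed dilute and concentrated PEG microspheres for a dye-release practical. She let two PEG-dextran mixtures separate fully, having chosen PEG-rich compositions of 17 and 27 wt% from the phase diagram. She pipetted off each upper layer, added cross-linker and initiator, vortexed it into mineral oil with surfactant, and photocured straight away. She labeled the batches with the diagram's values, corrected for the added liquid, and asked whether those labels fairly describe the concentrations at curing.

Her labels are sound. Endpoint values fail when PEG-rich and dextran-rich phases are vortexed together and cured immediately, because the two apparently blend in part, leaving polymer content to follow overall PEG. She also vortexed, but only after isolating the upper layer, and she dispersed it in oil. No dextran-rich phase was present to dilute the droplets, and mineral oil takes up practically no PEG or water. She can use both batches as labeled, with the one from the 27% layer as her concentrated sample.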